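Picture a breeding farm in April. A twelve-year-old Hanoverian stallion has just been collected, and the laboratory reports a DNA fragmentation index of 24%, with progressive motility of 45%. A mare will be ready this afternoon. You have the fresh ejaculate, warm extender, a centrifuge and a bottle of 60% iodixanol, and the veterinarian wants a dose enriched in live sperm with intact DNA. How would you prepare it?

Most of you would spin the semen over 20% and 40% layers and harvest their interface. But dead and fragmented sperm float on 40% too, so fragmentation would barely change. Treat 40% as a cushion. The dividing line is about 30%, or 1.163 g/ml. So mix extended semen equally with stock to reach 30%, sandwich it between 40% below and 20% above, and spin at 1,000 × g for 20 minutes. Damaged cells sink to the cushion, while intact ones rise to the 20%/30% interface. Collect there, and recheck fragmentation, because the evidence is limited.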